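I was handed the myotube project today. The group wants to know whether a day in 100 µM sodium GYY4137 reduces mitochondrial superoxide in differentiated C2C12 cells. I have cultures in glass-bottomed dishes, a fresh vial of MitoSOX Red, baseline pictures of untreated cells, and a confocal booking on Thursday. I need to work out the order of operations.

Most people would pipette the dye straight into the treatment medium. But on worm agar, this dose of GYY4137 can quench 10 µM MitoSOX and leave the animals almost dark. If that happens in my dishes, I will mistake lost probe for protection, and my unstained and oxidant-only dishes will look perfectly normal. The evidence is slight and may not extend to medium, so I need to find out.

I'll begin without cells. I need vehicle and donor wells, each with and without dye, mixed and incubated as planned. I'll also run them in buffer with xanthine and xanthine oxidase to brighten the probe. Then I'll divide (dye with donor − donor alone) by (dye with vehicle − vehicle alone). Anything below one by more than replicate scatter rules out mixing them.

For Thursday, I'll pilot treating first, washing three times, and loading every dish from one donor-free dye solution. Loading should be short, since the response could wear off. Washing may leave donor inside cells, so I'll want another redox readout, plus membrane potential to check uptake.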